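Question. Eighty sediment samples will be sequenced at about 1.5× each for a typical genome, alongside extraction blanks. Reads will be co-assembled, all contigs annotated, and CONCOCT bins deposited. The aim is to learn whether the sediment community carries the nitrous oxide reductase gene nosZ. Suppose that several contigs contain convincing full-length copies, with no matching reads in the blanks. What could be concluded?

Model answer. Reagent contamination is the natural concern, but the blanks argue against it.

The design does divide its reads into many small portions, and low counts make unstable profiles once they are padded and logged. CONCOCT can then put contigs in the wrong genome. Reports of this penalty are mixed, and anyone naming the gene's owner should check for it.

To mislead, however, the error must touch a claim that rests on bin membership. Here all contigs are annotated, and the question concerns the whole community. Moving a contig between bins neither creates nor removes its genes, and assembly uses the pooled reads.

The bins may well be imperfect, but the ordinary reading stands without any redesign: the community carries nosZ.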